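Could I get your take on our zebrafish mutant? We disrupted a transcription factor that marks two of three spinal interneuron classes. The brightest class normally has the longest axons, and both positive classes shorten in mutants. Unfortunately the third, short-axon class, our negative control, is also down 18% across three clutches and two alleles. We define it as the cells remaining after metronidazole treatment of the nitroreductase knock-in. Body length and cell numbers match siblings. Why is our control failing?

Your third class probably expresses the factor at low levels, with too little nitroreductase for metronidazole to kill it. Since the brightest class has the longest axons, the factor may set length in a graded way across all three. Two alleles and three clutches make the 18% convincing.

Run HCR in situ in wild types during axon outgrowth, with an independent class marker, and quantify signal per cell against a truly negative tissue. Include earlier stages, because transient expression would also escape ablation.

If the cells really are negative, they may depend on their shortened neighbors for guidance. Transplant labeled mutant cells into wild-type hosts, where axons that stay short indicate a direct requirement.

Meanwhile, compare each class with its counterpart in siblings, and choose a verified nonexpressing population as your control.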